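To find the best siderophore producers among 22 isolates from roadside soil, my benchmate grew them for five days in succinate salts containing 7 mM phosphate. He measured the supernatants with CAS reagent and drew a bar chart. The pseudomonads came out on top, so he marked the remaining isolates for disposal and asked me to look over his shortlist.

His chart supports a ranking in that medium only. Succinate can conceal strains that produce abundantly on glucose, just as glucose can conceal others. Before discarding anything, he should culture all 22 on each substrate in parallel, include benzoate separately if possible, and rank by each strain's best titer.

Scarce phosphate may also be costing him over half his yield. He should test about 70 mM on several isolates and keep it if production rises, diluting supernatants and blank alike fivefold in water for the assay and correcting the titers accordingly.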